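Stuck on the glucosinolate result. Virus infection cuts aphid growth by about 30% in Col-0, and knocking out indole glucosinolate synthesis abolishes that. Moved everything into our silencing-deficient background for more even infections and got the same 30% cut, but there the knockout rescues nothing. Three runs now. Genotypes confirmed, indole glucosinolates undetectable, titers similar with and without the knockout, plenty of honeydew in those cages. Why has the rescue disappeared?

My best bet is that the new background has changed why the aphids grow poorly. Indole glucosinolates deter feeding, whereas your honeydew suggests these aphids feed well, so the two 30% cuts needn't share a cause.

1. Toxicity may have replaced deterrence. This can happen even in dcl2 dcl4, where microRNA production is largely intact. The reason is uncertain, but with fewer viral small RNAs to bind, a silencing suppressor may be freer to inhibit AGO1 and release another defense.
2. Heavier infection may have made the plants poorer food, since both lines could carry much more virus than Col-0.
3. Feeding may still be restricted, for example by phloem callose, because cages can look sticky despite a sizeable drop in intake.

Run all four genotypes together, mock and infected, with 10 to 12 plants and at least 24 day-old nymphs per combination. Weigh before and after five days, then move all groups to healthy Col-0 and measure growth again. Record 12-hour electrical penetration graphs from about 15 separate adults per combination, or failing that, honeydew on foil per unit aphid weight. Record symptoms and titer, and freeze leaves for aliphatic glucosinolates and salicylate and jasmonate markers. Compare each line with its own mock and test the interaction of infection, knockout and background.

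Reduced phloem ingestion followed by recovery indicates deterrence, which I'd expect in Col-0. Normal or increased ingestion without recovery indicates toxicity. Other combinations are ambiguous. If aphids feed well and recover, compare 7 and 14 days after inoculation at matched plant ages, as rescue at the early date alone favors the second cause. If ingestion is down in the silencing-deficient knockout, stain for callose. If the Col-0 rescue has also gone, check your inoculum, colony and growth conditions.

If you have a suppressor deletion virus, include it and verify its titer. Deterrence and rescue returning in the silencing-deficient background would implicate a suppressor activity that doesn't explain normal infection.

Unless the mechanisms match, do the glucosinolate work in Col-0, inoculating extra plants and selecting on a preset titer range.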